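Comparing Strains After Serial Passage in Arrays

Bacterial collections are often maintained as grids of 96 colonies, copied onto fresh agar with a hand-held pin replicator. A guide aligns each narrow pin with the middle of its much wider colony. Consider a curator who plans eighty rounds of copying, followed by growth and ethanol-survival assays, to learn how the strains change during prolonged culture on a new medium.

A quick reading would credit the medium with any slower growth or improved survival, although the pins could be responsible. They repeatedly draw from the nutrient-starved core, which tends to yield hardier, slower descendants than the periphery. Offsetting them merely substitutes selection for speed.

At each round, scrape every colony completely into its own well of sterile buffered saline, mix until uniform, and pin from those suspensions. Location then no longer decides which cells persist. How large the effect is in arrays is uncertain, and a directly pinned duplicate provides a check.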